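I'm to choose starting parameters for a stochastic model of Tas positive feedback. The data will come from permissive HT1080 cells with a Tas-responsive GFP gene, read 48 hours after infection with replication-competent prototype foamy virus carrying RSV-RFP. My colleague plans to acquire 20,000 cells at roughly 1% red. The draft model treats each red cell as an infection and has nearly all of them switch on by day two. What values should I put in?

The RFP has its own constitutive promoter, so a red cell need not show any Tas activity. With this virus and cell line, I should expect about 10% of red cells to be green at 48 hours. The draft's near-complete activation would suit a Tas-2A marker, but here it is almost tenfold too high.

That also changes the data I need. The planned acquisition gives 20,000 × 0.01 × 0.1 = 20 double positives, and a relative error on the share of sqrt(0.9/20), or 21%. For 5%, I need 360 events, which means 360/(0.01 × 0.1) = 360,000 cells.

What do I call the other 90%? Nobody has settled whether they reflect silence, defective proviruses or an effect of the cassette. I'll name the compartment "red-only" and give it no latency interpretation without reactivation data. To see whether I need a delay term, I'll request day-two and day-four readings, with 10 μM raltegravir added at 24 hours to stop spread.

I'll start this reporter's day-two active share at 0.1, request 360,000 cells per sample, and fit red titer and green share as separate observations.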